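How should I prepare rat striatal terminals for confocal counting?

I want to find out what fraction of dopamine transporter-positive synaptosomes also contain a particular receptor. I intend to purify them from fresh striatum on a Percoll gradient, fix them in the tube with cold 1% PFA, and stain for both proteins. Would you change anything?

Best answer: Yes, because a receptor on a stuck neighbor would count as a hit. In crude mouse synaptosomes, even short, cold PFA treatment with a quench produces clumps. Ethylene glycol bis(succinimidyl succinate), called EGS, adds none visibly, though this rests on pictures without counts.

Try 2–2.5 mM EGS in PBS for 10 minutes. Stop it with 50 mM glycine, pH 7.0, for 30 minutes at 4°C, and let the particles attach to positively charged glass. Skip any dispensable spins and pauses, since synaptosomes also aggregate without fixative. Diluting them or comparing against an unfixed sample cannot rule that out. Dye two portions differently, combine them before processing, and count particles with both colors.

Is EGS certain to work for you? No. Its performance on fresh or gradient-purified material is an open question. Inspect unfixed, PFA and EGS portions at matched density in brightfield alongside the dye test. If all show aggregates, reduce handling and retest. If neither fixative adds clumps or two-color particles, you can keep PFA. If only PFA adds them, switch to EGS.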